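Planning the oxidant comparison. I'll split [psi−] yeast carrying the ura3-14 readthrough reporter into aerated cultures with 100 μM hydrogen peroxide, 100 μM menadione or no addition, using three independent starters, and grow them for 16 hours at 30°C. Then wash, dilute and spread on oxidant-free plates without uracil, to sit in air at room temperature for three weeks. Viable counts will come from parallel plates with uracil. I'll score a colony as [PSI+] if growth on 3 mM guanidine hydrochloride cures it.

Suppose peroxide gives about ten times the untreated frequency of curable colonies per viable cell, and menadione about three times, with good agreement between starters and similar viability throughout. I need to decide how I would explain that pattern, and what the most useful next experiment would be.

Let's follow the prion from flask to colony. We start with soluble Sup35, which, once oxidised, can be repaired, degraded, trapped in dead-end aggregates or converted into heritable seeds. Only the seeds count. Cells carrying them then divide, so our frequency includes descendants as well as new events. Could oxidant simply enrich rare existing [PSI+] cells? A tenfold gain needs over three extra doublings, which is a large advantage under a stress mild enough to leave viability unchanged. It is possible, but less likely than induction.

Washing leaves the oxidant behind and carries the seeds onto the plates. Cells that have lost the reporter or carry very weak variants drop out, but we have no reason to expect severalfold differences there. Could new prions arise during three weeks in air? Yes, but all groups sit on the same oxidant-free plates, so that adds a shared background, which shrinks the ratios. Even if every untreated colony arose there, it would explain only a tenth of the peroxide count and a third of the menadione count. Late conversion of previously damaged Sup35 would still be an effect of treatment.

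At scoring, guanidine curing removes revertants and suppressor mutants from our numerator, while similar viability rules out a shrinking denominator.

So we can read this as both oxidants promoting [PSI+] formation, with peroxide more effective under these conditions. Our likeliest explanation is oxidation of Sup35, particularly its methionines, favouring misfolding. Menadione mainly makes superoxide, which yields peroxide secondarily, and some menadione is lost to glutathione conjugation and export. Equal concentrations therefore aren't equal intracellular doses, and we can't yet rank the reactive species. Next we would repeat the comparison with and without methionine sulfoxide reductase overexpression, measuring Sup35 methionine oxidation alongside curable colonies. If oxidation tracks the tenfold and threefold pattern, and repair lowers both readouts, we have good support for that mechanism.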